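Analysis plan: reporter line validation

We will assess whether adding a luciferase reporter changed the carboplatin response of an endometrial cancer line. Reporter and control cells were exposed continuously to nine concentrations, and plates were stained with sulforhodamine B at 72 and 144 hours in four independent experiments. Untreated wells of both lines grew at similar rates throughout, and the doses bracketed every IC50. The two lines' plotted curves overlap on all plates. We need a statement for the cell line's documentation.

Overlapping carboplatin curves can mislead when the only readout comes at about three days, probably because damaged cells have yet to die and are counted with the survivors. Here the data already include six days of exposure, with untreated cells still growing. The conclusion does not depend on an early readout, so the standard analysis will proceed without further experiments.

We will scale each line to its own untreated wells at each time and fit a four-parameter logistic curve for each experiment. Fold resistance will be IC50(reporter)/IC50(control). For each duration, we will average the four log ratios, calculate a 95% confidence interval using the t distribution with three degrees of freedom, and convert back to the ratio scale. Replicate wells will not count as independent observations.

If the ratios are near one with narrow intervals, the documentation will state that the reporter had no detectable effect on carboplatin response after 72 or 144 hours. Both intervals will be listed so that users can see how large a difference remains compatible with the data.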